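An intervention can ruin the very system whose response you came to measure. Neuroscientists use light to switch off inhibitory cells in mouse cortex, but too much can abolish responses to sound and leave activity permanently bursty. Switching the light off doesn't restore it, so comparing light with darkness may then reveal little, even if those cells matter.

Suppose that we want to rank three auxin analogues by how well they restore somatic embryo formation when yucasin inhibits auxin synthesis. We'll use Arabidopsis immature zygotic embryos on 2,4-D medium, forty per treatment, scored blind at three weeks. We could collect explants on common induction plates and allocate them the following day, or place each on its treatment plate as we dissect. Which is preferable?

A rescue experiment assumes that suppression is reversible, and lasting injury erases the contrast. Yucasin is our light, the explant our cortex, and adding an analogue our attempt to switch the light off. If the tissue dies regardless, we could discard three perfectly active compounds.

Take the first option. The neuroscientist turns down the power, but our remedy is a matter of timing, known only from scant practical experience. Embryos placed on yucasin as they are dissected can all die, and we don't know why. Give them one day on induction medium without it, then transfer every group, including solvent and yucasin-only controls. Choose a dose between 50 and 150 µM that lowers yield but spares the explants, and verify survival before calling any zero a failed rescue.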